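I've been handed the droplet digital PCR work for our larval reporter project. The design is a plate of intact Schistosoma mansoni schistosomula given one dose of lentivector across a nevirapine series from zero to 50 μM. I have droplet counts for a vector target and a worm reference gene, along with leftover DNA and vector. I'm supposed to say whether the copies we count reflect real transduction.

The natural first move is to fit an inhibition curve and call whatever remains at the top dose background. But I should expect a roughly flat line even if the vector integrated. Antiretrovirals can fail to lower provirus signal in these larvae, including nevirapine, which needs no activation. Counting droplets changes nothing about what the drug did inside the worm.

So I need evidence that doesn't rely on drug delivery. I'll set up new larvae with equal doses of DNase-treated vector, one active and one kept at 65°C for two hours, and count early and late cDNA at 24–48 hours. The heated group should sit near background.

That still leaves unintegrated DNA, which my droplets count too. I'll need junction reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30, deduplicated and merged within 250 bases. Perhaps only a tenth will have the terminal CA directly against host DNA, so I'll list those separately and avoid calling every copy a provirus.

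If both checks pass, I'll report transduction. Support for drug insensitivity is slim, so I'll still inspect the series for a modest decline.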